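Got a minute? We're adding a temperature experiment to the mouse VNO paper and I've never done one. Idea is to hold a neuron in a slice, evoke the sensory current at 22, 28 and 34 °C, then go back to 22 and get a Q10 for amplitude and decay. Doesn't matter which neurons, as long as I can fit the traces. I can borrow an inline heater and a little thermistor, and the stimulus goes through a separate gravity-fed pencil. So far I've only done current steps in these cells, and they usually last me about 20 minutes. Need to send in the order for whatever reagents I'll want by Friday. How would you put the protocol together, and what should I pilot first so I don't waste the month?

Pilot the stimulus first, because you need repeatable currents big enough to fit. Order 17β-estradiol 3,17-disulfate (E1050) and dilute a DMSO stock to 10 nM on the day. It can give around 500 pA, whereas 1:100 urine hits more cells but may give only a few pA. That size isn't guaranteed, so confirm it in week one, with a sulfated estrogen and glucocorticoid mix (10 to 100 µM each) as backup. Target apical neurons and expect roughly one responder in ten at best, prescreening by calcium imaging if possible.

Hold at -70 mV and give 5 second pulses every two minutes at 22 °C, checking they stay stable for 15 minutes. If they run down, try amphotericin perforated patch.

Then test the pencil with the thermistor at the cell's position, since unheated stimulus will cool it. Warm that line too, and check with dye that clearance outpaces the decay.

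Take two responses per temperature, alternating the order of 28 and 34, and require recovery within about 20% at 22. If time runs short, drop 28.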